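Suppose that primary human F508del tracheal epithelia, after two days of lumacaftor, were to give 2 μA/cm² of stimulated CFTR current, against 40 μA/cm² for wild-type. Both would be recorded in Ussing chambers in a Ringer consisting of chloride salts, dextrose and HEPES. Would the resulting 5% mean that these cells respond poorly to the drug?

Let M and W be the corrected and wild-type currents with phosphate present. This Ringer has none, so M becomes M/k, with k around 2.5 to 4 for lumacaftor, while W does not detectably change. The measured ratio is therefore about (M/W)/k. Nothing cancels k, so 5% cannot establish a poor response.

Obtain M/W by measurement instead of guessing k. Record both cultures again in Krebs-Ringer with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, keeping sodium and 10 μM amiloride apically. Judge the response from that ratio, reported as buffer-specific.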